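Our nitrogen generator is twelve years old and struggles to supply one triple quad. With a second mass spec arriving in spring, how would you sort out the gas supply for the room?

I'd replace it before spring with a generator sized for both instruments. Get the maximum flow, pressure and purity from both site preparation guides, add the flows and allow 25 to 30% headroom. Many instruments need 20 to 35 L/min at around 100 psi, so expect roughly 60 to 90 L/min, though some sources need considerably more or also require zero air.

The best arrangement depends on your building:

- With reliable, dry, oil-free house air, a membrane generator is my first choice, because it's quiet and needs little beyond filter changes.
- Without house air, add an oil-free scroll compressor, dryer and receiver tank, ideally outside the lab to keep heat and noise away.
- If you can't afford both instruments going down together, buy two self-contained generators with a crossover valve and accept the extra servicing.
- If the site already has bulk liquid nitrogen, price a line from that first, as it may be cheapest.

Give each instrument its own shutoff and regulator, and fit a backup inlet for a high-pressure liquid nitrogen dewar. Collision gas usually needs its own high-purity supply.

In the meantime, leak-test the lines and have the old unit's filters and compressor checked, since a service may make it a useful spare. Order early enough to test the new supply at full flow before installation day.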